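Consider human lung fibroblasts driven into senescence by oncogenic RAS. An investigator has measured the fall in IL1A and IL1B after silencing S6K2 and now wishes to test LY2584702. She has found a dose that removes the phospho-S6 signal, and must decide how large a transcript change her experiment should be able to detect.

These readouts arise from S6K functions that do not move together. Silencing either kinase lowers cytokines while leaving phospho-S6 almost intact, whereas LY2584702 suppresses phospho-S6 and reduces IL1A and IL1B only slightly. Borrowing the knockdown effect therefore leaves the experiment underpowered. Lacking drug data, assume about 20%, or 0.32 cycles, and accept that no change may be detectable. Use about 9.5(s/0.32)² + 3 vehicle–drug pairs, where s is the standard deviation of paired ΔCt differences. Estimate s in a pilot, which also checks an expectation drawn from only one compound and model.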